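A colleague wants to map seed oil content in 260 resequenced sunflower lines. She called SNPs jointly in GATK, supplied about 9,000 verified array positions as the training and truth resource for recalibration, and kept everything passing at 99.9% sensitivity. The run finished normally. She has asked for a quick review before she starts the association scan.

Redo the filtering before mapping. Those markers are real polymorphisms, but her reads may measure some badly. Recalibration learns from their poor annotations, then lowers its cutoff to retain 99.9% of truth sites, admitting similar-looking artifacts throughout the genome.

She should extract the markers from her raw calls, discard any with QD < 2, FS > 60, MQ < 40 or SOR > 3, and recalibrate the raw callset with the survivors as both training and truth. Support for this is limited, so she should check whether the newly rejected SNPs blur known population clusters.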